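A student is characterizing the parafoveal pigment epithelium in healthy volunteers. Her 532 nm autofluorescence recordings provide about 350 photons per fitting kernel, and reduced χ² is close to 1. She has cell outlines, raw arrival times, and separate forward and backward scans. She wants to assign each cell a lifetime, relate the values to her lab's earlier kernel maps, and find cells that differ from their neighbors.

With only 350 photons, each kernel has very few in its late time bins, however good χ² looks.

**1. How should she obtain cell lifetimes, and what should she expect?**

She should total the raw histograms within each complete cell, omitting a one-pixel border, and fit two exponentials by maximum likelihood wherever there are at least 300 photons. The mean, a₁τ₁ + a₂τ₂ with a₁ + a₂ = 1, will probably exceed the kernel value. Pooling may expose a slow tail that sparse fits underestimate.

**2. Can she compare these directly with the earlier maps?**

No, she must reanalyze the earlier recordings identically. Retinal evidence is limited and varies between labs, so she should also measure paired differences between methods herself. Randomly thinning cells to 350 photons tests the role of counts, and Bayesian refitting tests the role of the estimator.

**3. Which quantities best distinguish single cells?**

Phasor coordinates repeat best, τm moderately, and individual components poorly despite pooling. She should average cos(ωt) and sin(ωt) over each cell's photons, with ω equal to 2π times the pulse rate, and verify agreement between scan directions.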